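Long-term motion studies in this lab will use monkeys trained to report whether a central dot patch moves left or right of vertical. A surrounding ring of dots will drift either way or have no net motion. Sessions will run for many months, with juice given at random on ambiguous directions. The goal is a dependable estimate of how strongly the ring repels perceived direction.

Monitor the illusion from first exposure, and let its course determine the rewards.

1. Graph each drifting ring's bias minus the neutral ring's, corrected for stimulus settings. Pooling sessions would conceal a decline. Random rewards lower measured bias in simulated learners by displacing their context-specific criteria.

2. Leave rewards alone while the graph is level and precise. Some animals never develop separate criteria.

3. If it slopes toward zero, obtain an independent measure of perception. Either learned criteria or altered perception could be responsible, with criteria the stronger candidate.

4. Make an adaptive boundary your first response to a decline, as it sustains an unchanging perceptual bias in simulation. Using informative priors, jointly refit cumulative normal curves every trial, with a shared decision bias and each ring's own lapses, noise and perceptual bias, zero for neutral. Reward rightward reports above the posterior mean perceptual bias and leftward reports below. Exclude the shared term, which would reinforce a side preference.

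5. Test both rules on unfamiliar, matched, counterbalanced rings, because the fit mistakes previously learned criteria for perception. After roughly 30 sessions, adopt the adaptive boundary if it alone retains the illusion.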